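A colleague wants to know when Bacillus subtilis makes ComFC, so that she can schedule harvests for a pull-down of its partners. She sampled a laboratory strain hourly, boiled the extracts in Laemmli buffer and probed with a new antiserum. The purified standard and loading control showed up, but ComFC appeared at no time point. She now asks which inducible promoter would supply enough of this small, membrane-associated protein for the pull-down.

Repeat the blot with unheated samples before replacing the promoter. Boiling can erase the band of even a globular membrane-associated protein that purifies without detergent, and neither of her controls excludes this. She should sonicate fresh cells on ice with protease inhibitors, add reducing Laemmli buffer and divide each extract. Half sits at room temperature for 10–15 minutes, and half gets 5 minutes at 95 °C. Run both together, with deletion-mutant extract to identify the band. Evidence for this loss is narrow, so let that comparison choose the treatment for her time course.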